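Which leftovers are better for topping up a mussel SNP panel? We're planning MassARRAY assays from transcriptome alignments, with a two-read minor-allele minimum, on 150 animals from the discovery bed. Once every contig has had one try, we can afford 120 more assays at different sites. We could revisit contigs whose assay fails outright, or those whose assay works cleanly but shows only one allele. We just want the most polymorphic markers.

Ask what each retry keeps from the first attempt. You replace the detection reagents but reuse the evidence that there is something to detect. Faults in the replaced part can disappear, while faults in the reused part tend to return.

The clean assays look reassuring, yet they tell you that the alignment predicted variation you couldn't find. The same bad reads or rare haplotype probably support its other sites. Outright failure is more probably a primer landing on an intron boundary or variant. Favouring the clean contigs could buy you another batch of invariant loci.

In fish GoldenGate panels, monomorphism carries over strongly and failure barely does. Failed contigs yield about as well as untried ones, and roughly 1.5 times as well as monomorphic ones. I'd suspect the same ranking for you, but the evidence is thin, and mussels are so polymorphic that replacement primers may hit variants too.

Provisionally choose the failed contigs, avoiding the old primer sites. Check by spending about 30 assays on each group first, and multiplying assay success by the polymorphic fraction of working assays. Put binomial intervals on the rates, since a pilot that small will reveal only a large difference. Unless it clearly favours the monomorphic group, give the remaining 60 to failed contigs.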